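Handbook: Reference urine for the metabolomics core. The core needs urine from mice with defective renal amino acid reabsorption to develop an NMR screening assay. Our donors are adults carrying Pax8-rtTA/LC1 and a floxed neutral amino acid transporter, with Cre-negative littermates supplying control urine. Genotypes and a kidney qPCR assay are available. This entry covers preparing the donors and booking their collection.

1. Give both genotypes 2 mg/mL doxycycline in 2% sucrose on days 0–10 and 28–30. Tubule cells are long-lived, so a stable transporter can outlast its mRNA by weeks. Urine banked at two weeks may come from kidneys retaining most of their cortical protein.
2. By day 28, assign donors induced at the same age to isocaloric 18% or 40% casein. Without the extra load, spare transport capacity can keep urine nearly normal.
3. Habituate to metabolic cages on days 32–34, feeding for 16 hours from lights-off to synchronize intake.
4. Collect urine on days 35–36, then plasma and kidneys. Profile all amino acids, because cooperating exchangers may also be affected.
5. Before releasing samples, immunoblot cortical and medullary membranes separately. Whole-kidney lysate can hide slow loss in cortex, where most reabsorption occurs. Aim for about 0.9 there, calculated as 1 − (normalized knockout signal/normalized control signal). Co-stain with B0AT1 to locate any remainder.

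This timing rests on limited evidence from one transporter. Check new lines at two, four and five weeks.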